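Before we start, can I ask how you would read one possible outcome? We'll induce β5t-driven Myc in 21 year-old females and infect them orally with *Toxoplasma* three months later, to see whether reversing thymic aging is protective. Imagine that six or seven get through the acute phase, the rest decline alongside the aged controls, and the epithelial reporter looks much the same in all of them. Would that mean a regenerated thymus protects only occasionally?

That outcome would fit strong protection in the minority that regenerated. A two-week induction brings thymic cell numbers back near youthful levels in about a third of mice. Those mice survive acute infection, though they become moribund later, while unenlarged transgenics die like old controls. Similar labeling is expected in both kinds. The reason for nonresponse is unknown, although it probably isn't a gross failure of induction.

Your current design couldn't show that the survivors were the responders. The parasite shrinks the thymus within days, so you need each animal's size beforehand.

First, take some uninfected induced females and treated littermates, scan the upper thymus with a 40 MHz ultrasound probe, and count the cells afterward. Set a volume boundary corresponding to 1.5 times the littermates' mean cellularity, and confirm that it sorts them accurately.

Next, revisit your numbers. If you want ten responders, induce thirty or more, guided by that pilot.

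Finally, record every mouse's class before infection, and compare survival among enlarged transgenics, unenlarged transgenics, treated aged littermates and young females.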